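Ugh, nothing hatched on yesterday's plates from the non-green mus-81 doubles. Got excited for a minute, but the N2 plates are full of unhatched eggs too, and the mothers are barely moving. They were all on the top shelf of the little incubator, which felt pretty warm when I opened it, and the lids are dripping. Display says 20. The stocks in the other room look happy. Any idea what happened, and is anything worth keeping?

The incubator almost certainly overheated, at least on the top shelf. Dead N2 eggs, sluggish mothers and dripping lids all fit, and the display can read 20 despite a bad sensor or stalled fan. This run tells you nothing about the mus-81 doubles either way.

Move everything out now, and put a separate thermometer in a tube of water on each of the top and bottom shelves. Read them after an hour or two, and log overnight if you can, since the fault may be intermittent. N2 fertility falls sharply above about 26 to 27°C. Check for a blocked fan, iced coils, failed cooling or a light left on inside.

As for what to keep:

- Discard the assay plates and exclude all their counts, noting why. Don't reuse the mothers, because heat damages sperm and the germline even when worms recover.
- Keep the stocks from the other room as your source for the repeat.
- Rescue any strain or cross that exists only in that incubator. Move plenty of live larvae, including green balanced animals, to several fresh plates at 20°C. Check their fertility and genotype, and allow two or three generations before assaying them.
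- Treat other shelves as suspect, and warn anyone else with plates there.

For the repeat, single 10 to 15 non-green L4s from the healthy balanced stock, alongside N2 and both single mutants, in an incubator you have checked. Mix the genotypes within one box, transfer daily, and score hatching 24 hours after removing each mother. N2 should hatch at about 98% or better. If the doubles still give nothing then, you can get excited again, but confirm it with a different balancer before calling them completely lethal, since an nT1 stock may exaggerate lethality even in its non-green offspring.

If the little incubator turns out to hold 20°C, test a few healthy N2 there and in the other room, using both old and fresh plate batches. Trouble that follows the batch points to the plates, while trouble that follows the incubator suggests temperature spikes or cleaning fumes.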